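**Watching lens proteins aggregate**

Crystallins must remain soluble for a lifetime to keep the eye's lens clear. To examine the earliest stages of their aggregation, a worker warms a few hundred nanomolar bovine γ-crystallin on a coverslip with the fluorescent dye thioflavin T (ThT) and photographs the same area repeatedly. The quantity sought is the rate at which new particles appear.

Use the least ThT that makes particles detectable, starting at 1 µM. Staining recipes and molar excesses are poor guides, because dye present during assembly can hinder it. Dilute full-length p53, for instance, aggregates essentially normally and visibly at 1 µM but can be inhibited at 10 µM. Crystallins may differ, so grow samples in 0, 0.5, 1, 5 and 10 µM, equalize the dye at the endpoint, and compare counts, areas and intensities. Select the lowest concentration that supports live imaging and reproduces the dye-free result.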